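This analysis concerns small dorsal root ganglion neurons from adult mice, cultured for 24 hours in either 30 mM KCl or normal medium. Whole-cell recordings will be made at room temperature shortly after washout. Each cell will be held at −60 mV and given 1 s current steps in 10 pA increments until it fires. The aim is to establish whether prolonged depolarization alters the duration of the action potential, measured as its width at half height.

Each waveform arises when a step first carries the cell past threshold, so the recording supplies a step rheobase and one complete spike to measure. Those data would be insufficient for a question about how readily the cells fire. After a day in KCl, small mouse sensory neurons need more current on a slow ramp and fire fewer spikes to strong steps, usually without a clear shift in step rheobase. Detecting that loss calls for ramps, a tally of ramp failures, and steps up to four times rheobase.

Our outcome, however, is spike duration. The narrowing that follows KCl treatment is visible in the first spike at step rheobase, so the planned recordings contain what we need.

With treatment labels concealed, we will take that spike from every cell and measure the interval between its rising and falling crossings of half amplitude, defining amplitude identically throughout. We will report the treated-minus-control difference with a confidence interval, accounting for cells that share a mouse. Acquisition will stop at the first spiking step, as planned.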